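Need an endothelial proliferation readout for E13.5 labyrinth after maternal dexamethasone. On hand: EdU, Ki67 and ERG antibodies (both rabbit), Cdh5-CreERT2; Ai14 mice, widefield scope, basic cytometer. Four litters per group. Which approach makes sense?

I'd use EdU with ERG on sections. Both are nuclear, so widefield can separate endothelium from adjacent trophoblast. You also avoid the rabbit antibody clash and tamoxifen, which could confound the dexamethasone effect.

Inject 25 mg/kg EdU intraperitoneally two hours before collection, at a consistent time of day. Fix overnight in cold 4% PFA and cut 5 µm sections near the midline. Do citrate retrieval, then the click reaction, then ERG, ideally in far-red to minimize blood autofluorescence.

Score the EdU-positive percentage blind in about 500 labyrinth ERG nuclei per placenta, sampling two placentas per sex per litter. Analyze by litter, remembering that four per group will only reveal large effects.

For tissue already collected without EdU, use sequential Ki67/ERG tyramide staining. Flow counts more cells, but adds digestion bias. It would also need a CD31-positive, CD45-negative gate, since Cdh5-CreERT2 can label labyrinth trophoblast and blood cells too.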